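Biological functions share parts, so an attempt to abolish one often damages another, and the first gets undeserved credit.

Consider an influenza polymerase mutation that prevents binding to RNA caps. It also weakens association with a host enzyme, which probably helps explain why the mutant travels faster in the nucleus. Cap binding appears to govern mobility, although a more selective mutant moves normally.

Likewise, a loop deletion in a DNA polymerase can include one hinge residue that positions the DNA. The crippled enzyme makes the entire loop look indispensable, but sparing that residue preserves activity in the same assay.

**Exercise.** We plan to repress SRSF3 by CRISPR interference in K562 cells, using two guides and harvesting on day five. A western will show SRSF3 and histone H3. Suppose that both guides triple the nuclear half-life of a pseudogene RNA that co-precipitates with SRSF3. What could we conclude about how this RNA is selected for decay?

**Solution.** Days without a protein can cost a cell more than the interaction being studied. RNA selection is the equivalent of cap binding or the loop, and the exosome adaptor NEXT may be the host partner or hinge. In HeLa, SRSF3 knockdown also lowers NEXT, so even bound RNAs may persist through a shortage of decay machinery. If that holds in K562, the tripling could exaggerate direct selection.

Conclude only that SRSF3 promotes turnover, directly or indirectly. Since the cells and method differ, check the suspicion by blotting day-five lysates for RBM7, ZCCHC8 and MTR4 against diluted controls, and by measuring a promoter upstream transcript that NEXT normally clears. If none changes, this confound is unlikely. Otherwise, make a smaller alteration: mutate the RNA's SRSF3 sites and measure decay in unrepressed cells, tracking both nucleus and cytoplasm.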